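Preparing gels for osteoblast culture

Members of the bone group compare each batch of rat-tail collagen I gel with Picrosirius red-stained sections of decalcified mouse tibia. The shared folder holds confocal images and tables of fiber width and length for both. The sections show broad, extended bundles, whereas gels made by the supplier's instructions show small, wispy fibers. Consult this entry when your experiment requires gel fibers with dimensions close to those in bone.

Wispy images arise because collagen forms its finest fibers when it assembles uncrowded.

1. Combine neutralized collagen 1:1 with about 400 mg/mL 8 kDa polyethylene glycol (PEG) in PBS, because the resulting 100% fractional volume occupancy promotes long, thick bundles.
2. Avoid larger PEG, which shortens and thins fibers at equal occupancy, possibly through viscosity.
3. Allow one hour at 37 °C, since crowding builds bigger bundles than chilling to 4 °C does.
4. Wash twice with PBS to clear soluble PEG.
5. Remeasure against the tibia, because this recipe has limited validation.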